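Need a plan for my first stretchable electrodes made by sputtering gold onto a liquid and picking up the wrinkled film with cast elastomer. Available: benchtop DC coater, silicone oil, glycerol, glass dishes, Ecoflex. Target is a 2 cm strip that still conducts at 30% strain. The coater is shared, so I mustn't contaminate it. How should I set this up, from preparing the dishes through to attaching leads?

Use silicone oil only with the coater owner's approval, since it creeps and contaminates. I'd start with glycerol, which washes off and won't swell Ecoflex, though gold can disperse into it, so trial one dish.

Clean and dry the glass, add 1 mm of separately degassed glycerol, and stand it in a foil catch tray. Pump slowly, then try 20 mA in 30 second bursts to a nominal 50 to 100 nm. Wipe the chamber afterwards.

If a mirror forms, gently pour on 1 mm of degassed Ecoflex, cure for four hours, peel, rinse and cut. Attach wires with carbon grease, anchor them with silicone, and cycle to 30% while measuring resistance.

If the film breaks or sinks during casting, try glycerol drained to a few tens of micrometres. The dish floor may then support the wrinkles, though that's uncertain for gold. If the liquid just darkens or conduction fails, sputter onto Ecoflex prestretched by 50%, then release it.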